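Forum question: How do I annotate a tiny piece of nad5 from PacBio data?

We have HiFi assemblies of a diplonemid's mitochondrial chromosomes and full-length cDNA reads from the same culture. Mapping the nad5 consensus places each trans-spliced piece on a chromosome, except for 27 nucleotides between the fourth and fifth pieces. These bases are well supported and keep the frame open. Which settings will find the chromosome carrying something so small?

Best answer: You may already have that chromosome. Diplonemid modules often end in dense A-to-I and C-to-U editing. However accurate the reads, the mapper clips there, so the end of an ordinary module looks like a missing piece. Shorter seeds can still miss it, and read support and an open frame fit either explanation.

In transcript orientation, take about 40 genomic bases after the fourth match and 40 before the fifth. Recode G as A and T as C in these flanks and the cDNA, then continue both alignments without gaps. Either side, or both, may contribute. Restore the letters and require every difference to be genomic A against cDNA G, or genomic C against cDNA T. With equal base frequencies, L recoded bases match by chance with probability 0.5^L, so a few prove little. Leftover junctional Ts may be appended uridines.

If the extension fits, enlarge the existing modules and use your DNA reads to exclude variants. Otherwise, search all contigs and raw reads with the same tolerance, leaving the stretch unassigned until you locate it.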